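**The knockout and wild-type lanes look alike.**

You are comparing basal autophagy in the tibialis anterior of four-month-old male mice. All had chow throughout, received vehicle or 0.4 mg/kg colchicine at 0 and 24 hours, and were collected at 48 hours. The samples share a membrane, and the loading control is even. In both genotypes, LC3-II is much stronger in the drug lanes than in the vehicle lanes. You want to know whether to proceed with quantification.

Similar lanes can conceal a difference when colchicine fails to raise LC3-II in fed mice. Some laboratories encounter this, so always inspect the wild-type response. Yours is clear, as is usual, and you can quantify normally.

Subtract mean normalized vehicle signal from mean normalized colchicine signal for each genotype. Test the genotype-by-colchicine interaction and report its confidence interval, since small groups can miss modest effects.

Fasted arms serve failed accumulation or questions about induced flux, and neither applies here. Do not try separating the genotypes with 0.6 mg/kg, which risks killing mice.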